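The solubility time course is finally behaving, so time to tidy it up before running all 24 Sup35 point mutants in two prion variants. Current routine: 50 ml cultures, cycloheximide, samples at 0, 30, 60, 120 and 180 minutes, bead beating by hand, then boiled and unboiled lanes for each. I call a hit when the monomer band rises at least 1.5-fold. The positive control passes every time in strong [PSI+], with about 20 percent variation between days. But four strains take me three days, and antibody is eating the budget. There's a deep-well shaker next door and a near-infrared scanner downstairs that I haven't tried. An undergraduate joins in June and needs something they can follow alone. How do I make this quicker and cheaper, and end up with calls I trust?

Change the hit rule first. Aggregates keep capturing monomer during the chase, so in weak [PSI+] the wild-type band can fall, and a real hit may just stay flat. Compare each mutant's after/before ratio with wild type in the same variant, rather than requiring 1.5-fold.

Screen at just two times, zero and the earliest point at which your positive control clearly separates from wild type, and save full time courses for hits. Run unboiled lanes for both and one boiled endpoint lane for total, cutting ten lanes per strain to three.

Grow 3 to 4 ml log-phase cultures in 24-well deep-well blocks, and freeze the pellets so that lysis can be batched. Use a plate bead beater or multitube vortex attachment, since a culture shaker is unlikely to break yeast. Avoid alkaline or hot extraction, which can dissolve polymers.

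Use the near-infrared scanner with low-fluorescence membrane and a total protein stain. Check linearity once, titrate the primary antibody, cut membranes to the Sup35 region, and reuse the antibody, refrigerated with azide. First compare old and new methods on your controls in both variants, since the second may need a different endpoint.

With 20 percent variation, a single result is only a candidate. Run three independent cultures on different days, with wild type and the positive control in every batch. Retest mutants that consistently exceed wild type, and borderline ones, using five cultures split with and without 3 mM guanidine to inhibit Hsp104, alongside wild type. Call hits when the ratio significantly exceeds wild type and guanidine significantly lowers it, which indirectly supports release over failed capture. Confirm that each mutant still carries the prion, because a cured strain also stays flat.

Give the undergraduate a one-page protocol, a fixed plate map and a spreadsheet with pass criteria, and have them reproduce the controls first.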